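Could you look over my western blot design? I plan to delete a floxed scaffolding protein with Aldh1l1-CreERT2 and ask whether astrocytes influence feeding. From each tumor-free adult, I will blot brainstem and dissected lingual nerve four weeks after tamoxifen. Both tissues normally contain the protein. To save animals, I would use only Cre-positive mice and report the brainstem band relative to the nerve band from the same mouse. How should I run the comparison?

Add Cre-negative floxed littermates, give them identical tamoxifen treatment, and compare each tissue between genotypes after normalizing to total protein. Your nerve band could fall too, which would make the ratio understate the brainstem loss.

This driver can lower a floxed gene's protein in tongue nerves, probably by recombining in Schwann cells. That is known for Cav2 in tumor-bearing tongue with Cyagen line C001288, so your protein and healthy animals call for a check.

A blot mixes glial, axonal and vascular protein, so reserve some nerve from both genotypes for sections. Stain for your protein, a Schwann cell marker and an axonal marker. If loss is confined to Schwann cells, treat them as targeted. If staining is unchanged or axonal signal also falls, confirm induction in brain and run deleted-allele PCR on the nerve.

Crediting a feeding change to astrocytes would need further evidence, for which a local brainstem manipulation is worth trying. For this cohort, drop the ratio and attribute any change to deletion in Aldh1l1-expressing cells as a group.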